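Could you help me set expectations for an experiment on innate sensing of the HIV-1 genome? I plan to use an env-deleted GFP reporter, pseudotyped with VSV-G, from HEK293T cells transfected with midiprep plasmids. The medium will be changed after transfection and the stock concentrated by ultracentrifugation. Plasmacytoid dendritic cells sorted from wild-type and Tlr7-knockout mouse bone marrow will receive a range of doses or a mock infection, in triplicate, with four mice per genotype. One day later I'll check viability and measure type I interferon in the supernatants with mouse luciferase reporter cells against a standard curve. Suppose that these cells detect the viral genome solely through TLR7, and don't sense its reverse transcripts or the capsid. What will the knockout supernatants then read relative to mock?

If the genome were the only stimulus, I would expect the knockout to match mock, so I need to follow what else reaches the cells. The producer cells receive micrograms of bacterial plasmid, rich in unmethylated CpG. Changing the medium removes much of the free DNA, but cell-associated plasmid remains and is released with debris and vesicles. VSV-G itself drives the shedding of tubulovesicular structures that can carry this DNA.

Would that material get left behind? It pellets with the virions, so ultracentrifugation concentrates it. VSV-G then promotes uptake into endosomes, where mouse plasmacytoid dendritic cells have TLR9, which is intact in the knockout. These cells respond strongly to small amounts of particle-bound CpG DNA, so this could rival or exceed the genome's signal. The resulting interferon is real, and an ordinary mock contains none of the stimulus.

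I expect the knockout supernatants to read well above mock, rising with dose and possibly approaching wild type, even though the genome is sensed solely through TLR7. I would add a parallel preparation made with VSV-G and filler plasmid but no viral genome, and test TLR9 blockade or Tlr7/Tlr9 double knockouts. Gradient purification and DNase should help, although enclosed DNA can survive digestion.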